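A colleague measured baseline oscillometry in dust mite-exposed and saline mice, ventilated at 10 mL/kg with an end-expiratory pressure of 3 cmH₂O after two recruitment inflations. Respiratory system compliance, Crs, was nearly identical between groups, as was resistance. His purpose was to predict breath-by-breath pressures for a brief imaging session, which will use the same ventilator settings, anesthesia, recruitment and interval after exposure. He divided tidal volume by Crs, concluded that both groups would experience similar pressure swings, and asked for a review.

Most people would begin by dividing tidal volume by Crs, and here that is the right calculation.

Similar Crs values become misleading when they are offered as evidence that allergic lungs have normal compliance overall. Following mite exposure, Crs may be only about 3% lower while compliance measured over the full range, from degassed lungs, is about 35% lower. Even a tight interval around Crs places no limit on that deficit.

His question, however, concerns ordinary breaths delivered under the very conditions in which he measured Crs. He is not extrapolating to another volume range or starting state. A terminal loop from airless lungs would describe a maneuver that these mice will never undergo during imaging.

He can complete the work in the usual way.

1. Confirm that the ventilator and cannula were calibrated, and discard recordings with leaks, breathing efforts or poor model fits.
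2. Average the acceptable readings to obtain one Crs per mouse.
3. Convert the tidal setting to a volume for each animal. At 10 mL/kg, a 20 g mouse receives 0.2 mL.
4. Calculate the elastic pressure swing as tidal volume divided by Crs. For illustration, 0.2 mL divided by 0.04 mL/cmH₂O is 5 cmH₂O.
5. Add the end-expiratory pressure to estimate plateau pressure, which would be 8 cmH₂O in that illustration. Peak pressure also depends on resistance and flow.
6. Compare the groups, and check that the confidence interval for the difference lies within what the imaging protocol can tolerate.
7. Keep the recruitment timing the same during imaging, and monitor airway pressure, since compliance can drift under anesthesia.

Provided those checks pass, I would approve the shared settings. His record should say that oscillometric compliance, and hence the predicted tidal pressure swing, was similar between groups under the stated ventilation conditions.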